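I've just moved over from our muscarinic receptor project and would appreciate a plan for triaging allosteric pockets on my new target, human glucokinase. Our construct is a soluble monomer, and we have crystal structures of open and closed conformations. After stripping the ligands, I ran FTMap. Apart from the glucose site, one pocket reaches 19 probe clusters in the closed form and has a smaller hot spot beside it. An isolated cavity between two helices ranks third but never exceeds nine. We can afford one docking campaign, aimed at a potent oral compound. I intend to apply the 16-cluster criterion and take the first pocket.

Your criterion suits this target, and the first pocket is the right one to examine.

On your previous project I would have advised differently. Interior allosteric pockets of GPCRs can bind potent compounds despite low counts, probably in part because they share probes with orthosteric and lipid sites. For those receptors, one keeps whatever reaches the top three in FTMap or FTSite. Your construct is a soluble monomer, however, so it belongs to the class of proteins on which the criterion was built. Third place earns the nine-cluster cavity no special treatment.

1. Confirm that each input contains one protein chain, with ligands and waters removed and side chains complete. A truncated residue can leave a false cavity, so remap anything you repair.
2. Record the strongest hot spot in each pocket for both conformations. A pocket can be available in one state and absent in the other.
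3. Require at least 16 clusters in the main hot spot. Your first pocket qualifies in the closed form, while the isolated cavity qualifies in neither.
4. Check the geometry. A conventional drug-sized ligand generally needs a secondary hot spot within about 8 Å of the main one, and a combined region about 10 Å long or more. Measure both distances and confirm that no protein wall separates the hot spots.
5. Overlay glucose and any available activator complexes. This will confirm that the pocket is distinct from the substrate site and show whether it is the established activator site.
6. If those checks hold, dock into the closed structure, with a box enclosing the main hot spot and its neighbor. Where a ligand is already known, first make sure you can reproduce its pose.

Mapping indicates a capacity for binding and cannot tell you whether a compound will activate or inhibit. Follow the docking with binding measurements and enzyme kinetics, and leave the weak cavity out of this campaign.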